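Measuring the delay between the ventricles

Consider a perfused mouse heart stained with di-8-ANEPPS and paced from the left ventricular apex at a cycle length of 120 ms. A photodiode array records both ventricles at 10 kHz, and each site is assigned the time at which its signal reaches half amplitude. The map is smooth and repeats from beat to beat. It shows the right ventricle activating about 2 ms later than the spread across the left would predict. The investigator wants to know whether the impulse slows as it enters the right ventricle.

An optical action potential is the sum of fluorescence from the surface and from tissue beneath it. The mouse right ventricular free wall is so thin that some of this light probably comes from the septum. When the layers activate at different times, the trace rises quickly and then climbs slowly to its peak. The extra amplitude lifts the halfway level and makes its crossing about 2 ms late, enough to explain the whole delay in this example. Because the distortion recurs on every beat, reproducibility offers no protection.

First, confirm that the recording can resolve both phases. A fast dye at 10 kHz is suitable, whereas 250 Hz sampling or a slow indicator such as ArcLight is not.

Second, classify minimally filtered upstrokes as uniform, slow then fast, or fast then slow, and map the classes. Suspect artifact wherever the last shape coincides with late activation.

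Third, retime every site at the peak of its Savitzky–Golay derivative. Use the shortest window that gives a stable peak, and verify that the peak lies on the initial fast phase. This roughly halves the error.

Fourth, map half-amplitude time minus derivative time, and recalculate regional delays and velocities. A delay that shrinks depends on the timing criterion, and a remainder near 1 ms may still be artifact.

Finally, to establish a real delay, record unipolar electrograms and time their steepest downstroke. The optical error is the mean time of the surrounding optical sites minus the electrode time. Summarize it by region and shape, since a whole-heart average dilutes it. Uniform upstrokes should give errors near zero.

Without electrodes, report both timings, and do not ascribe a 1–2 ms lag with two-phase upstrokes to conduction. These error sizes rest on limited evidence and may vary with optics, wall thickness and activation sequence, so they should never be subtracted as a correction.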